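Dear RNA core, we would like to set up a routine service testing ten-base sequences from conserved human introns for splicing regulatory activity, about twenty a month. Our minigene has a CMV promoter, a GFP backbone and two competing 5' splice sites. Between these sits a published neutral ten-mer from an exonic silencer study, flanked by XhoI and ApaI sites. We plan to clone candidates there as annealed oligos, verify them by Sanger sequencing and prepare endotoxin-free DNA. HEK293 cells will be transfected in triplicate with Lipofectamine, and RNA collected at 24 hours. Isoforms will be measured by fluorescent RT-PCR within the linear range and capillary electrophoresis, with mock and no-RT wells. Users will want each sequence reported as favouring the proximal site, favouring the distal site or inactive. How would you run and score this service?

A splicing call from this reporter depends on what surrounds the insert and what it is compared with. Sequencing, mock wells and no-RT wells establish that the intended plasmid produced the signal, but all could look perfect while a candidate was misclassified.

Several measurement risks are modest. Preferential amplification of the shorter isoform should affect constructs similarly within the linear range, and ratios largely cancel transfection differences. Nonsense-mediated decay is unlikely to matter unless an inserted stop codon lies well upstream of a remaining exon junction. Cryptic splicing should usually appear as an unexpected capillary peak.

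The reference is more troublesome. Every candidate replaces the published ten-mer, so each result reflects both the sequence gained and the sequence lost. Neutrality in an exonic silencer assay does not guarantee neutrality between competing donors. If that ten-mer has modest activity here, inert candidates will reproducibly shift splicing the opposite way, biasing the whole service.

The cloning junctions also create sequence absent from the native intron. ApaI contributes GGGCCC, so an insert ending in TA immediately before it creates TAGGG, a strong hnRNP A1 motif, while terminal guanines extend a run recognised by hnRNP F and H. Such effects would be real and repeatable, yet wrongly credited to the candidate. At twenty candidates a month, some are likely.

The service should therefore run as proposed with two additions. First, include roughly six unrelated, motif-poor ten-mers alongside the published one in every batch, and score each candidate's log proximal-to-distal ratio against their median. Assign a direction only when the shift clearly exceeds their spread, and otherwise report it as inactive in this reporter. Second, retest apparent hits with different flanking bases and matched references, labelling those that change as context-dependent. Junction artefacts are a fairly confident prediction, whereas bias from this particular reference is only plausible, but either could produce convincing false calls.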